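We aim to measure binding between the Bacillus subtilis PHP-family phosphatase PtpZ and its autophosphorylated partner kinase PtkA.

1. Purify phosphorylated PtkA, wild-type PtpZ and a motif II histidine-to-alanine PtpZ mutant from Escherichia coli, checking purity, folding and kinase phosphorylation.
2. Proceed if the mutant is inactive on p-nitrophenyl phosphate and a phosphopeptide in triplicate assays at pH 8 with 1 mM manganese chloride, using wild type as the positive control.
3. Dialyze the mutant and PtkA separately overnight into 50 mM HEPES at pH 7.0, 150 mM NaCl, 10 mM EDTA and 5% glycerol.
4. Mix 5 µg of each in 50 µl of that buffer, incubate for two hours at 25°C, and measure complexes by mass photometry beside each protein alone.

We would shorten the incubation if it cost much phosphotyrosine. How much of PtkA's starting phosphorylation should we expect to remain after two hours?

Five micrograms of each protein in 50 µl comes to roughly 3 to 4 µM apiece, so there is about one phosphatase per kinase. That makes me cautious about the word inactive. A few turnovers in two hours could escape a dilute enzyme assay and still remove much of the phosphotyrosine in this mixture.

I therefore need to ask whether any residual activity would survive step 3. PHP phosphatases use bound metal ions to activate water, and the motif II histidine helps build that metal site. The mutant must already have failed on two substrates with manganese at a favorable pH. It then spends the night in 10 mM EDTA at pH 7, and stays in that buffer for binding. Chelation should strip an already weakened site, while the lower pH further disfavors catalysis. Even prolonged contact with PtkA should achieve very little without those metals.

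Could something else remove the phosphate? A contaminating E. coli cysteine phosphatase would tolerate EDTA, but the purity check and the mutant preparation's inactivity make a meaningful amount unlikely. Those activity assays do not cover the PtkA preparation, although I see no particular reason to suspect it after purification. Reversal of the kinase reaction would require ADP and magnesium, which dialysis and EDTA should remove. Phosphotyrosine itself is chemically stable for far longer than two hours at neutral pH and 25°C.

I expect essentially all of the starting phosphorylation to remain, with any loss probably within measurement error. I am fairly confident of that, and would keep the two-hour incubation as written.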